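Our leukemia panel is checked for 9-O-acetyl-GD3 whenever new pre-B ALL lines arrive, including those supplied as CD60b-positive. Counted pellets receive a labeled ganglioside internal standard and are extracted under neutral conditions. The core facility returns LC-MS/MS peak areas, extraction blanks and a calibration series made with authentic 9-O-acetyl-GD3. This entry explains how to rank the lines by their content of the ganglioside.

Each peak is produced by extracted molecules selected by retention time, precursor mass and fragment mass. Its area increases with the amount injected.

1. Note that the ranking uses direct lipid measurements. Ambiguity arises when abundance is inferred from cell staining with antibodies such as D1.1. These also detect many pre-B ALL proteins, including bands at roughly 100 kDa, attributed to sialylated nucleolin, and 75 kDa. Protein-linked 9-O-acetyl sialic acid can even survive blotting. No antibody generates these peaks, so the routine calculation applies without protein controls.

2. Match retention times and fragments to the authentic material and inspect the blanks, to confirm identity and exclude carryover.

3. Divide each analyte area by the internal standard area, to compensate for recovery and injection differences.

4. Convert the ratios to amounts with the calibration curve, and sum the same ceramide variants for every line so that totals are comparable.

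5. Divide by cell number and rank the means of independent cultures. Report these values as ganglioside content, since that is what was measured.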